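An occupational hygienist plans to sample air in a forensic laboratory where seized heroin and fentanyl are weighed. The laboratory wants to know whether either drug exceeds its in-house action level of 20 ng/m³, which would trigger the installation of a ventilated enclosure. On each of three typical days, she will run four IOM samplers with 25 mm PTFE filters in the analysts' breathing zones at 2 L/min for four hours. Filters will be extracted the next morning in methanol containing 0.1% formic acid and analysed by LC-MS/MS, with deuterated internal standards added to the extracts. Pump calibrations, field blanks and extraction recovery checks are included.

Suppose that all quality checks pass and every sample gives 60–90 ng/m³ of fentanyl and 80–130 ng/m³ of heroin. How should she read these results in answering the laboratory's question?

Each sampler draws 480 litres of air, so the action level corresponds to 9.6 ng on a filter. The results correspond to about 29 to 43 ng of fentanyl and 38 to 62 ng of heroin. For the laboratory's answer to change, something would have to inflate even the lowest readings threefold for fentanyl and fourfold for heroin. The useful question about each possible error is therefore which way it pushes.

Consider the acidified methanol. It dissolves the drugs, but it can also react with heroin's ester groups, converting some to 6-monoacetylmorphine. Moisture could do the same on the filter overnight. Because the internal standards are added to the extracts, they cannot correct for earlier losses. However, the recovery checks passed, and any remaining breakdown would lower the heroin result. Likewise, PTFE can hold static charge and alter where particles settle, and dust left on the IOM cassette walls is missed if only the filter is extracted. That would also make the true exposure higher than reported.

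What could push the results upwards? Deuterated standards can contain a little unlabelled drug, but that would appear in the field blanks, as would general contamination from handling. Ion suppression or enhancement should be largely corrected by those same standards, and the pump calibrations exclude a threefold volume error. A stray grain of powder could spoil one filter, but it is very unlikely to give twelve similar results for two drugs over three days.

Finally, the samples cover four hours, while the action level might be meant as an eight-hour average. Even with no exposure for the rest of the shift, the lowest values would be 30 ng/m³ for fentanyl and 40 ng/m³ for heroin. Both still exceed it, and the samples came from breathing zones on typical days, so they represent the exposure of interest.

She can conclude with high confidence that both drugs exceed the action level. The plausible remaining biases would mostly strengthen that conclusion, so she should report the exceedance and recommend installing the ventilated enclosure.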